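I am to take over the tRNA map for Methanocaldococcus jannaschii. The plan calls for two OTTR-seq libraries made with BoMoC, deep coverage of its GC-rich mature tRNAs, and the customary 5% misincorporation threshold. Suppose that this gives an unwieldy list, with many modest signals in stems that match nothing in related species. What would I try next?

The rule treats any sufficient disagreement with the genome as a discovery, without asking how much plain positions disagree. Since plain positions are the majority, even a small share of them misbehaving would make a long list.

I remember that viral RNA from artificial bloodmeals can look too diverse because of excess G-to-U calls, probably oxidative damage. Splitting the calls by type exposes that. I should split mine by reference base, on a log scale, with known modifications marked. Scattered G and C calls just over the line would suggest background that I might otherwise publish as new biology.

Unlike a bad bloodmeal, this can't be escaped with another batch. In these libraries, apparently unmodified G and C often exceed 5% reproducibly, and pass even a base-specific test. The rate threshold itself has to change.

I would call again at above 10% for G/C and above 5% for A/U, also requiring an adjusted p below 0.05 against each base's 75th percentile. Some weaker significant sites may be real, so I would retain them in a moderate-confidence table.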